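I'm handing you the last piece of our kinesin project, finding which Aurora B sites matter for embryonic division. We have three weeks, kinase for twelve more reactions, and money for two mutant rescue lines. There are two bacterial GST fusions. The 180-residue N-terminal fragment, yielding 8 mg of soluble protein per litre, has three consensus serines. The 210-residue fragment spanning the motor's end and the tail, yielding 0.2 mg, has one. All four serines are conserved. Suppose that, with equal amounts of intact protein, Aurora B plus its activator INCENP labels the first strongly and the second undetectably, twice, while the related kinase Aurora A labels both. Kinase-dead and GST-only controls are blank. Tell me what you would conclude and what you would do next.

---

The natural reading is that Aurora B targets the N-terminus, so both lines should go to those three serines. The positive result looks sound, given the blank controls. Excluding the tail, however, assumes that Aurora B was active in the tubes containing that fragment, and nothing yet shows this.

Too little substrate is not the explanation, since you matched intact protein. But even fully active kinase needs to reach the serine. This construct starts partway through a folded domain and gives fortyfold less soluble protein, which makes me suspect that the leftover piece of motor misfolds and masks its surroundings. Aurora A labelling cannot clear it, because we do not know which residue that kinase uses or whether it has the same structural requirements. The blank could therefore be a property of our construct, and I regard this conserved serine as unresolved.

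The useful next step is to change the boundaries. I would make a nested fragment of roughly 120 residues and a second, shorter one, each retaining the sequence around the serine while shedding motor sequence. Both would be tested in duplicate against their alanine counterparts, using eight of our twelve reactions. A little histone H3 in each tube would settle whether Aurora B is active there.

Rescue constructs can be cloned in parallel, with the lines chosen once these results arrive. If either piece shows serine-dependent labelling, however modest, I would make one line mutating that serine and one mutating the three N-terminal serines. Brightness on a soluble fragment does not rank importance in an embryo. Only if short, soluble versions also fail would I provisionally give both lines to the N-terminus.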